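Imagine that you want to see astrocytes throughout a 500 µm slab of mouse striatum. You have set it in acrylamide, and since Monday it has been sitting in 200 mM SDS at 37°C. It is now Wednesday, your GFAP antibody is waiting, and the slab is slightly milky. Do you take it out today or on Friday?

Take it out today. Labeling tends to peak after a day or two, and a third day already makes it shallower. The detergent probably spoils the very sites your antibody recognizes, and transparency cannot show you that. Not every lab sees this, so measure it for each antibody. Give matched slabs one, two and three days, stain for 24 hours, and image them identically. At every depth, subtract the mean background from the mean astrocyte intensity. Where has the peak signal halved? You want that point deep, with the cells still bright.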